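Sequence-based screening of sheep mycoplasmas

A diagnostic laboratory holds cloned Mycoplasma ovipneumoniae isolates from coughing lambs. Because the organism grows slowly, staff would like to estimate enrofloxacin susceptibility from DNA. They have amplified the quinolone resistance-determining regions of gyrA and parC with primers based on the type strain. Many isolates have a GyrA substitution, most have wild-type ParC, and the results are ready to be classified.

Calling these isolates susceptible now could misclassify any with a mutation in an unamplified gene. In Japanese M. bovirhinis, most isolates carry a divergent homolog, parC′, usually alongside parC. The Ser80 change associated with low susceptibility often lies only there, while ordinary parC reads as wild type.

Sheep mycoplasmas may differ, so first search field-isolate genomes with ParC using tblastn and genetic code 4, keeping divergent hits other than GyrA. Amplify gyrA and each homolog separately. Look for a GyrA change plus a change in any homolog, and validate that interpretation against minimum inhibitory concentrations.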